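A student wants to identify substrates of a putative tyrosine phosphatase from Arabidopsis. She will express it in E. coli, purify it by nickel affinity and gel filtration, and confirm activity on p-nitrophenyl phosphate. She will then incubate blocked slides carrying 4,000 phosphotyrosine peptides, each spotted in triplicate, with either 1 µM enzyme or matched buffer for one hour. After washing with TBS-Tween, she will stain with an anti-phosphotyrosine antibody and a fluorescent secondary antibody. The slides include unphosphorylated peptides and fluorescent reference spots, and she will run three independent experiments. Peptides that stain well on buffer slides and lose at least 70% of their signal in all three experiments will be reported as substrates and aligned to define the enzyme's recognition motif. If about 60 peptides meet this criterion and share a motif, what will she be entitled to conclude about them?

A spot goes dark when the antibody can no longer bind it. Removal of phosphate is one way for that to happen, but a protein sitting on the phosphotyrosine would have the same effect. We usually neglect this possibility because an efficient phosphatase, used in small amounts, hydrolyzes its substrate and leaves. Here the protein is only a putative tyrosine phosphatase, it is applied at 1 µM, and TBS-Tween is a wash mild enough to preserve many protein interactions. On a dense peptide spot, rebinding can help even a moderately tight binder stay in place.

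Does activity on p-nitrophenyl phosphate settle the matter? That small substrate is unusually easy to hydrolyze, so a protein can turn it over while doing little to phosphopeptides. Indeed, a vigorous tyrosine phosphatase at 1 µM for an hour might be expected to strip much of the array. Finding only 60 hits among 4,000 could reflect narrow specificity or slow catalysis, but it also fits selective binding.

The controls do dispose of other explanations. Strong staining on buffer slides shows that the antibody recognizes these peptides and that they survive incubation in buffer. Unphosphorylated peptides check antibody specificity, reference spots check scanning, and replication makes printing defects unlikely. Two purification steps reduce the risk from E. coli phosphatases, and a narrow motif argues against a broadly acting contaminant. None of this distinguishes masking from hydrolysis, however, because binding would also be reproducible and would also yield a motif.

As the experiment stands, she can conclude that the preparation reduces antibody recognition of these peptides in a sequence-dependent way. They may well be substrates, but masking is plausible enough that she should call them candidates. Nor would peptide turnover alone show that the corresponding proteins are targets in Arabidopsis.

Before reporting substrates, she should incubate several representative hits in solution, alongside a few phosphopeptides that kept their signal, and measure phosphate release with malachite green. Release that increases with time, exceeds the amount of enzyme and favors the hits would demonstrate selective turnover. With that result, she could reasonably present the motif as the enzyme's peptide substrate preference.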